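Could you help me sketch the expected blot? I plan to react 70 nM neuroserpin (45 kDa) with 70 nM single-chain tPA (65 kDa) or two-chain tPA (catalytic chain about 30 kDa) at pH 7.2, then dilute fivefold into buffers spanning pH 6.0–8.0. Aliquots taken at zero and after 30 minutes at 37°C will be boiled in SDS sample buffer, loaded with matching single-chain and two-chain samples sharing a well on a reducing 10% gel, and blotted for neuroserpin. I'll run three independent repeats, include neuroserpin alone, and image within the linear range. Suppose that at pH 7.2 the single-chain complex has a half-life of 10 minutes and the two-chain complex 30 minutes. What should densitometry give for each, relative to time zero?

Sharing a well would matter if the complexes comigrated or kept reacting, but boiling in SDS stops the reactions, and reduction separates the two tPA chains. The single-chain complex therefore runs near 110 kDa, while the two-chain complex retains only the catalytic chain and runs near 75 kDa. A 10% gel resolves these easily. Intact and cleaved neuroserpin from both reactions pool at about 40–45 kDa, well below either band you are measuring.

Thirty minutes is three half-lives for the single-chain complex and one for the two-chain complex. Relative to their own time-zero bands at pH 7.2, expect about 12.5% at 110 kDa and 50% at 75 kDa.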